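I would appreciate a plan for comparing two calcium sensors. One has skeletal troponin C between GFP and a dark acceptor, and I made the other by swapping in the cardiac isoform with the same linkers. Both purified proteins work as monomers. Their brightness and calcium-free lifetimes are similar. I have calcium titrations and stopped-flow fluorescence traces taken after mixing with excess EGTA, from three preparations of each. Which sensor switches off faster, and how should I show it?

These traces arise because calcium binding changes the shape of troponin C, altering energy transfer between the attached fluorophores. EGTA captures calcium as it leaves, and the fluorescence relaxes to its calcium-free level.

Copying a tagging design between isoforms can mislead when the response depends on a multimer. In CaMKII, for example, neighbouring subunits phosphorylate each other to prolong activity, so tags that disturb assembly should shorten the decay. Your sensors work as monomers and have no assembly to lose. You can go straight to the usual kinetic comparison.

1. Confirm that both sets of recordings used the same temperature, pH, ionic strength and magnesium concentration. Use the titrations to confirm that each sensor started near saturation.

2. Subtract the buffer background and average repeated shots within each preparation. Exclude points distorted by mixing, and note whether much of the expected signal change was lost in the instrument's dead time.

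3. Fit F(t) = F∞ + A exp(−kt), where F∞ is the final fluorescence, A is the signed amplitude and k is the observed off rate. The decay time is 1/k. Multiplying the signal by a constant leaves k unchanged, so you may normalize the traces for display.

4. Inspect the residuals. Add a second exponential only if they show a reproducible pattern, which is plausible for a protein with several calcium sites. In that case, report both rates, their relative amplitudes and the overall half-time.

5. Repeat one measurement per sensor with twice as much EGTA. An unchanged rate indicates that calcium rebinding is negligible.

6. Treat each preparation as one replicate. Plot the individual rates and give their ratio between sensors with a confidence interval.

The sensor with the larger rate, or shorter half-time, switches off faster. Report its calcium affinity too, since faster release often comes with weaker binding.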